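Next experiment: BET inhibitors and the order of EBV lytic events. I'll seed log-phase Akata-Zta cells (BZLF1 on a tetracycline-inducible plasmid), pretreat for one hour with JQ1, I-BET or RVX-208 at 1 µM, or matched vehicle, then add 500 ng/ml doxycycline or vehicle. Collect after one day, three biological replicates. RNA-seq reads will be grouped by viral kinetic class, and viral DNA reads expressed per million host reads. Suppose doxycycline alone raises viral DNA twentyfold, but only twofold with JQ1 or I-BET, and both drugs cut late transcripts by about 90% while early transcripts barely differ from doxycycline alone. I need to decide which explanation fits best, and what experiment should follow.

Let's draw the chain: doxycycline, BZLF1, early genes, DNA replication, late genes. We supply BZLF1 artificially, so we are testing the steps after it.

Could the drugs simply be weakening the inducible plasmid, or making cells too sick to respond? Either would lower viral DNA and late RNA, but an effect large enough to remove most replication should also pull down early transcripts. Those barely move, so neither fits well. We should still inspect individual replication genes, such as BALF5, BMRF1 and BALF2, and the origin transcript BHLF1, because a class average could hide the loss of one essential component. That would change how replication is blocked without changing where the cascade stalls.

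Next, what do our DNA reads count? They include latent episomes, new genomes and any EBV sequence in the plasmid, which we can mask. Subtracting the baseline, we go from nineteen units of new DNA to one, roughly 95% inhibition. Altered host DNA content after a day's growth arrest is far too small to produce that. If replication were untouched and only late transcription failed, we would still see about twentyfold amplification. Instead, template and late RNA both fall about tenfold, and since most late transcription depends on replication, we need no second block.

Our best reading is that JQ1 and I-BET block lytic DNA replication after early expression, with late transcripts falling as a consequence. Next we should measure BRD4 occupancy at the lytic origins by ChIP, with and without JQ1, normalised to input and sampled before amplification. Alongside, we can add JQ1 after early proteins have accumulated, confirm those proteins by blot, and compare DNA and late RNA with a phosphonoacetate arm. BRD4 displacement, plus inhibition despite intact replication proteins, would support direct action at the origins. If RVX-208 proves inactive, its preference for the second bromodomain would hint at first-bromodomain dependence, though its weaker potency calls for a dose series.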